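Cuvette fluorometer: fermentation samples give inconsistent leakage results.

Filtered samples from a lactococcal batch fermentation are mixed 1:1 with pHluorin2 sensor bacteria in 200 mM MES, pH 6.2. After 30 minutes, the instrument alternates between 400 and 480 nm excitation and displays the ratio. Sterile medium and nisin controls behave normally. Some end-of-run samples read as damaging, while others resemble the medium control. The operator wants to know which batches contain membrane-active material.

Sorting batches by the displayed number risks rejecting active ones and accepting inactive ones. Spent broth around pH 4 to 4.5, with roughly 100 mM lactate, can suppress the fluorescence and abolish both excitation peaks despite the buffer. The instrument still divides one intensity by the other, but the result no longer describes the membrane.

To correct this, proceed as follows.

1. Titrate each filtrate to pH 6.2 with NaOH, then repeat the incubation with fresh cells.
2. Record separate intensities at 400, 440 and 480 nm excitation, with emission at 520 nm.
3. Require the middle reading to be lower than the average of the outer two in every cuvette, including those resembling the medium control. Otherwise, mark the measurement invalid, check its pH and rerun it.
4. Scan the whole excitation spectrum if the signal is weak or borderline. Cells permeabilized at pH 6.2 still show two peaks.
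5. Compare only valid ratios with the controls.

The mechanism and prevalence of this fault are unsettled. Confirm the diagnosis by scanning cells exposed to one filtrate with and without titration.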